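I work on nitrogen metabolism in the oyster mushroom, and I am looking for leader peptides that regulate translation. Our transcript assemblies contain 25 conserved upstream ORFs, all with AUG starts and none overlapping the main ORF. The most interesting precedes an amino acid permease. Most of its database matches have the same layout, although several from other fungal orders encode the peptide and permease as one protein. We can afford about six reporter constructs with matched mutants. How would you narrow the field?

The customary filter removes anything fused to the main protein in distant relatives, but it also removes regulators whose genes make occasional fused splice variants. In plants, such variants can account for about a quarter of a real regulator's homologous transcripts. Your permease candidate therefore needs a count and a benchmark.

1. Gather known fungal peptide-dependent uORFs, such as the arginine attenuator peptide, and process them alongside your candidates.
2. Query RefSeq transcripts with each uORF by tBLASTx, allowing E-values up to 2000 because the queries are short. Retain hits that also match the main ORF at E below 0.1, in frame within the transcript's largest ORF.
3. Call a hit fused when the uORF match falls inside that largest ORF in any frame, and separate otherwise. Given at least ten transcripts, compute fused / (fused + separate).
4. Choose a cutoff that retains your known regulators. This matters most. Plant candidates are set aside at 0.3 or above, but that empirical value may not suit fungi. If you have few controls, treat your cutoff as provisional.
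5. Require the same peptide region in three or more orders. With one sequence per order, look for a median pairwise Ka/Ks under 0.5. This indicates constraint, which a protein's N-terminus could also show.
6. Review protein databases and splice annotations. Tolerate fusions in a few species. Mark widespread ones as ambiguous, and keep those candidates eligible even just under the cutoff.
7. Pair each chosen native leader with a mutant that frameshifts the conserved region and restores the frame before the stop. Divide reporter activity by that of a co-transfected control, then by normalized reporter mRNA.

Greater translation from the mutant supports sequence-dependent repression. An unchanged signal leaves the matter open, since the peptide might respond only to a particular nitrogen source or metabolite.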